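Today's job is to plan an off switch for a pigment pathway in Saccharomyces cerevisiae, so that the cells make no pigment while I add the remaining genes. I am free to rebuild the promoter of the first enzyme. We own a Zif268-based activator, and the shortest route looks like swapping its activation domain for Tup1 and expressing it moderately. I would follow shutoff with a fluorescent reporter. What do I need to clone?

I need a different DNA-binding domain. Zif268–Tup1 can cripple this yeast's growth even at moderate expression, most likely by also landing elsewhere in the genome and shutting down genes the cells need to grow. A well-behaved activator gives me no assurance about that. Tup1 on TetR allows normal colony growth and strongly represses a promoter carrying tet operators, and tetracycline lifts the repression when I want expression back. I will clone TetR–Tup1, put tet operators in the first enzyme's promoter, and check shutoff cell by cell with a matching reporter.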